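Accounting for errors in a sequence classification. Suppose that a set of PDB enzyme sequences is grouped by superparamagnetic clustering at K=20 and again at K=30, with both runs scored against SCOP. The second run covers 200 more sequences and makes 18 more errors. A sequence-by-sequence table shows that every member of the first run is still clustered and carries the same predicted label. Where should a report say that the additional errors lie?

A larger K can spoil existing assignments. When PDB sequences are reclustered from K=20 to all neighbours, those already clustered account for most added errors, which is why shared, gained and lost sequences need separate scores.

Here the table supplies that separation. No sequence was lost and no earlier label changed, so the original members contribute exactly the errors they did before. All 18 additional errors must lie among the 200 entrants. Attribute the increase to the newly covered sequences, and report their error rate as 9%.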